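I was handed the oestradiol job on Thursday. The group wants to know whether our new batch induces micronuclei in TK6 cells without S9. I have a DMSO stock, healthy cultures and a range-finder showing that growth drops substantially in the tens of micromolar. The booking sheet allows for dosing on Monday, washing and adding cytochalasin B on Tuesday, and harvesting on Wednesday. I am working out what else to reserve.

A Wednesday harvest could give me a false negative, however convincing the cytotoxicity. Oestradiol stalls these cells, and they may need to divide while still exposed, which recovery in clean medium cannot achieve. Alongside 4-hour and 23-hour treatments, I will therefore expose cultures for 48 hours, wash, and allow 23 hours in 4.5 µg/mL cytochalasin B. That means booking Thursday too. The evidence for this duration is slim, so I will compare all three against time-matched controls and write "negative" only if each is valid and negative.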